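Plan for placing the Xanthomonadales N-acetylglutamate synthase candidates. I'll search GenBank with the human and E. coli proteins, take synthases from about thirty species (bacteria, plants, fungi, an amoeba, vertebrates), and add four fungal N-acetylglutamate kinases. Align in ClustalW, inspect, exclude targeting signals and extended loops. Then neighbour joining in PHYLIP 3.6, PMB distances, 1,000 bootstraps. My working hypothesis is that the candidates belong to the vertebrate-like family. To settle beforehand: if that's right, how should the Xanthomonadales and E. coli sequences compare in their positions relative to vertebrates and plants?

Neighbour joining responds to corrected pairwise distances, so I first ask what besides ancestry could put the candidates near vertebrates. An imperfect substitution model or unequal rates can draw long branches together, and bootstraps would repeat that bias. But the E. coli and vertebrate types of synthase are very distantly related. To put a candidate in the wrong family, the method would have to override that deep division across much of the alignment. I would expect PMB and neighbour joining to disturb short branches within families, but hardly that split. If the candidates were ordinary bacterial synthases, I should see them beside E. coli, and searching with both proteins allows either outcome.

I also wonder whether the fungal kinases could mislead me about direction. They are themselves related to the vertebrate-like family, so forcing the root onto them could make that family look broken up. That would change the drawing without changing the splits, so I would read the tree as unrooted.

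If the hypothesis is right, I expect the Xanthomonadales sequences to group with or close to the vertebrate synthases, on the same side of the tree as the fungal and probably the amoebal proteins. E. coli should lie on the other side, with the classical bacterial synthases and the plants, across a well-supported branch. The candidates should thus be closer to vertebrates than to E. coli, and E. coli closer to plants than to the candidates, even though both are gammaproteobacterial. The planned analysis should resolve that contrast.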